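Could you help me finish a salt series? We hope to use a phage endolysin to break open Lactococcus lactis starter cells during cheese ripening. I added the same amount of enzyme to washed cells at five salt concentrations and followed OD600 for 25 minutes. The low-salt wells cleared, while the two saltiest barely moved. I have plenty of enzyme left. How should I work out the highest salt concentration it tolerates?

Before setting a limit, repeat the series for at least three hours, and longer if any trace has yet to level off. An unfavorable buffer can hold turbidity steady for over an hour before a steep fall, so your saltiest wells may simply have been stopped too soon.

Start near OD 0.6, keep the dose equal, read every minute, and shake briefly every five minutes. Include enzyme-free cells at every salt concentration, because they clear somewhat by themselves.

Correct for that decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the upper and lower plateaus, t0 is the midpoint, and τ is the width. Plot the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ), separately against salt. Fit only finished curves. Where clearing starts immediately, call the lag unresolved and measure the steepest slope directly.

Plate treated and untreated cells at one and three hours to see whether salt prevents killing or postpones it. Three hours is a guideline with thin support, so let your slowest condition set future run lengths.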